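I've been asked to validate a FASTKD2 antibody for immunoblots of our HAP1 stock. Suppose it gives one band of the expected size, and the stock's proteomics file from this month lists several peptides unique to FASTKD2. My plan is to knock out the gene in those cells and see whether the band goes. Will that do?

A knockout would tell me little if there were no protein to remove. That can happen with FASTKD2 in wild-type HAP1, and because results differ between laboratories, the evidence has to come from one's own cells. Mine does: those unique peptides show that this stock makes the protein. A silent relative wouldn't spoil the test either, since I'm claiming nothing about compensation.

I'll confirm the edit and run parental and knockout lysates side by side with a loading control. If the band disappears, I'll accept the antibody for blots of this stock.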